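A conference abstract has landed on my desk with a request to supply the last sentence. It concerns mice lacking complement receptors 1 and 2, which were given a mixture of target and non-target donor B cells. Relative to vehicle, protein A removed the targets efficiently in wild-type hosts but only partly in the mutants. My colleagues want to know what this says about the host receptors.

Writing "the receptors mediate deletion" could blame them for what is entirely an antibody difference. These mutants have developed with altered B-cell signalling, and protein A relies on whatever IgG they produce to build its complexes. Picking animals with matching totals would leave subclass composition uncontrolled.

Today I'll write only that depletion was lower in the mutants. Next I'll request protein A and vehicle groups of both genotypes, all pretreated with one polyclonal IgG preparation. Should the deficit remain, receptor involvement gains support. Should it vanish, deletion can proceed without them when suitable antibody is available.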